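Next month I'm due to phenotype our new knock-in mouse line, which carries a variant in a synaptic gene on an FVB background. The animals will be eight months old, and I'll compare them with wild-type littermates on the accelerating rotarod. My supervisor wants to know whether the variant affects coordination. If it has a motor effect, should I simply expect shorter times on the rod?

Most people would start with one number per trial, taken either at the fall or when the mouse first clings through a whole turn. Either could mislead me. Fall time combines what happens before and after that turn, so a short time needn't mean poor coordination. Stopping at the turn hides any difference that develops later.

Young adult Myt1l+/- mice on C57BL/6N show just such a late difference. They fall earlier and ride fewer turns, with no detectable change in time to first rotation. I can't predict that for an older animal of another line and strain, so it's a risk to check.

Videos running past the first rotation could be rescored, but for a new line I'll need fresh trials.

1. I'll record sex and weight, then give three trials a day for two days, with at least 60 minutes between trials. The Myt1l gap is clearer on the second day, which warns me against trusting one session.
2. At the first full passive rotation, I'll note the time and leave both mouse and clock alone.
3. At the fall, or at 300 seconds, I'll note the time again and the total turns.
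4. I'll flag trials without a rotation and enter their finishing time for both endpoints.
5. I'll estimate the genotype gap at each endpoint. To call the early phase unaffected, I'll need its confidence interval to exclude a deficit large enough to matter.

Equal gaps would place the difference before clinging starts. A gap found only in fall time would place it afterward. If hardly any mice in either group rotate, fall time will do by itself.

Should a late gap appear, I'll compare same-sex animals of similar weight, and suspect weight if it disappears. If it survives, I'll run grip and beam tests before giving my supervisor a cause.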